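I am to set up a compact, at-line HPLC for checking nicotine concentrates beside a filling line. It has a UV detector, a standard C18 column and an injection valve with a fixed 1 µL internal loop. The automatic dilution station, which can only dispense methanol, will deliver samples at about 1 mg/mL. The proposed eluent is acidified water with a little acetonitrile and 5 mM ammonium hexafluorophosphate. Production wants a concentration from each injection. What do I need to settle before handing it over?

Most people would run each standard once, fit a line and trust the fixed loop to take care of precision. After all, the loop holds a minute fraction of the column's void volume. But delivering the same volume does not ensure the same peak. At 5 mM hexafluorophosphate, a microliter of methanol carrying 1 mg/mL nicotine gives deformed peaks that change between runs. Single injections would not show me that variation.

There are three separate ways to avoid it. Dissolving the sample in mobile phase works, but the station cannot do that. Injecting 0.5 µL works, but my loop is fixed. That leaves more salt, so this is my plan.

1. I will make the aqueous component 20 mM in ammonium hexafluorophosphate, keep 0.1% formic acid throughout, and run 5% acetonitrile at 25 °C. I expect a well-formed peak with a retention factor of about 6. That salt level works, though it is not known to be the lowest or best.
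2. Since column brands may not all behave alike, I will put my highest methanolic standard through the valve several times and superimpose the traces, looking at their outlines as well as their areas.
3. I will prepare the same concentration by hand in mobile phase and repeat the series.
4. If both series are clean and consistent, I can calibrate. If only the handmade one is, the methanol still matters, and raising the salt is the option open to me. If both are poor, something beyond the solvent is involved, although I would still try more salt first.
5. If the longer retention holds up production, I can increase the acetonitrile or the temperature. Any adjustment means repeating the overlays.

The salt suits this UV instrument, though I would avoid it with a mass spectrometer. I will write 20 mM into the draft procedure and hand it over once the traces agree.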